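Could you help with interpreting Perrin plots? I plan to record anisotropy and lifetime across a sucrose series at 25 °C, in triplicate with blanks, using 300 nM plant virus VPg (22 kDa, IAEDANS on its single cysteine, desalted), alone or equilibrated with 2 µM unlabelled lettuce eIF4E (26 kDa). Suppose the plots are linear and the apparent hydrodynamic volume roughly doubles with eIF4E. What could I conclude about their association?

A Perrin plot gives the rotating volume of whatever carries the dye. Unlabelled eIF4E contributes no IAEDANS signal, your lifetime measurements account for changes in quenching, and 2 µM protein adds negligible viscosity. Going from 22 kDa to a 48 kDa complex should increase the volume roughly 2.2-fold, close to what you describe.

Could the dye on the cysteine be altering the interaction? If it blocked the binding surface or misfolded VPg, the likely result would be weaker binding and little change in volume. To create a false positive, one small dye would have to hold most of the VPg on eIF4E at only 2 µM, which is implausible. A modest shift in affinity would matter for a precise dissociation constant, but would leave this result intact.

You could conclude that VPg binds eIF4E directly in solution, forming a complex whose size is consistent with 1:1 association. On that model, most of the VPg is bound, suggesting a dissociation constant around the micromolar level or tighter.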